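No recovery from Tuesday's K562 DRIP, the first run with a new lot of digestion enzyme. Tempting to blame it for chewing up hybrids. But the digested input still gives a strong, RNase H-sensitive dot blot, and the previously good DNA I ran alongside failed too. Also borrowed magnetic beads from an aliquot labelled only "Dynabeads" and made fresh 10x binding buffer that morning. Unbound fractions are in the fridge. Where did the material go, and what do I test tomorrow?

Your material is probably in the fridge, in the unbound fractions. The dot blot and the failed good DNA largely clear the enzyme, so I'd suspect the beads first. They could be streptavidin, oligo(dT) or anti-rabbit, none of which will capture mouse S9.6 properly. The buffer comes second, through wrong pH or a missed dilution. The usual 10x is 100 mM sodium phosphate pH 7.0, 1.4 M NaCl and 0.5% Triton X-100.

Tomorrow, ask which bottle the beads came from and check the buffer's pH. Then purify a little unbound fraction, since leftover antibody would light up with your secondary, and dot blot it beside an equivalent share of input. Similar signals confirm failed capture. If the hybrids are gone, look at the washes, elution and cleanup.

The quickest test may also rescue the experiment. Add known protein G beads to half the unbound fraction for two hours at 4°C, wash in trusted buffer, elute and run qPCR. The S9.6 should still be on the hybrids, so recovery points to the beads.

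If that fails, run four small IPs on good DNA, crossing borrowed and known beads with Tuesday's and trusted buffer. Should the buffer be guilty, ethanol precipitate the remaining unbound material and repeat with fresh antibody. If all four fail, try another S9.6 aliquot.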